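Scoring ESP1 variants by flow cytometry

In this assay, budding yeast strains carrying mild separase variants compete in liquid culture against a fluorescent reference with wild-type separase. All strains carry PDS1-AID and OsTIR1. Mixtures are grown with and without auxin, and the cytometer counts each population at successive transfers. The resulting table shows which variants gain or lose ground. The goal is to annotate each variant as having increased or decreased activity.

A competition measures fitness, and the winner may have the least active separase. Securin that escapes degradation probably supports activation while failing to provide enough inhibition. Establish the direction in every run.

1. Include the degron parent with centromeric wild-type ESP1 and with empty vector, each competed against a vector-bearing reference under selection. This is the most important comparison because it supplies a known increase in separase.
2. Grow at 25°C, starting with 500 µM indole-3-acetic acid. Adjust until the parent is clearly slowed but still dividing, so that changes in either direction are detectable.
3. Blot for Pds1 across a synchronous cycle. A tenth or so may remain, and such cells cannot be assumed to behave like a deletion.
4. Calculate s = [ln(Rend) − ln(Rstart)] / t, where R is the ratio of test to reference cells and t is elapsed time. Subtract the value without auxin to remove unrelated fitness costs.
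5. Examine the plasmid controls first. Continue only if extra ESP1 scores below vector by more than replicate scatter, which shows that excess activity limits growth. A higher score invalidates step 6, and an equal score leaves the run uncalibrated.
6. Annotate variants that score above the wild-type control as less active, and those below it as more active. Do not overrule these calls with pds1Δ data, because either class can be sick in that background.
7. Retest selected variants as additional copies beside wild-type ESP1. Weak copies should cost less than normal ones, and hyperactive copies should cost more.
8. Verify important calls by microscopy, since the underlying evidence covers only phosphosite alleles in one background. Add auxin 30 minutes before G1 release and image poles every minute. Count elongation as premature if spindles pass 2 µm within 10 minutes of pole separation and 2.5 µm within 15. Where these disagree, look for a metaphase plateau. Bulk cohesin cleavage can miss the difference.
9. Record the calls as cellular function, because fitness does not measure catalytic rate.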